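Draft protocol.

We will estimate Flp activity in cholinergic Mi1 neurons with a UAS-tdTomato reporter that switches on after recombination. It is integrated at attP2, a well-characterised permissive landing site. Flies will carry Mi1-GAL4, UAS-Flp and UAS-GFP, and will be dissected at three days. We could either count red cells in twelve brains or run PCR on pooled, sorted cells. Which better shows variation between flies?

Comments. Colour reports recombination only if the reporter can also be expressed, and any such added requirement can conceal positives. FlpStop reporters within Gad1 or VGlut, for instance, stay dark in Mi1, probably because those genes are shut down there. That explanation needs a silenced host locus around the reporter. Yours is at a permissive site, so ordinary counting is appropriate, and it preserves the differences that pooling would erase.

1. Fix and image all twelve brains with identical settings.
2. Divide double-positive cells by GFP-positive cells for each brain.
3. Report the individual fractions, their mean and their spread.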